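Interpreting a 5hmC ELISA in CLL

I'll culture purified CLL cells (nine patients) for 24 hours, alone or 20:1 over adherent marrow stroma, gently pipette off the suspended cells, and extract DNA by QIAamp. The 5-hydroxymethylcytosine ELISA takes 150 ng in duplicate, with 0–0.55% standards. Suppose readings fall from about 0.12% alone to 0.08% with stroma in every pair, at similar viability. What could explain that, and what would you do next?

Let's start with what ends up in the tube. Pipetting could bring stromal cells along, but at 20:1 they are only about 5% of the cells plated. Even if all came off and had no 5hmC, we would go from 0.12% to about 0.114%. To reach 0.08%, a third of the DNA would have to be stromal. Even allowing for some stromal growth and extra chromosomes, gentle collection won't plausibly do that.

Now let's look at what stays behind. The stroma holds on to some CLL cells, so we are comparing the suspended fraction with a whole culture. Could that selection explain it? If a fifth stuck, they would need about 0.28% 5hmC, three and a half times the level in the rest. That seems unlikely, though we should count them.

Then we have the column. QIAamp also recovers RNA unless we add RNase, and stroma-stimulated cells may contain more. If we measure our 150 ng by absorbance, we could load less DNA from those samples. But resting CLL cells are RNA-poor, and starting from roughly 1.5 pg of RNA per 6.5 pg of DNA, we would need RNA to rise nearly fourfold in a day. It could contribute a little, but probably not the whole drop.

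So our likeliest reading is a real difference, with about a third less 5hmC in CLL cells recovered from stroma. They barely divide in 24 hours, so we would look to altered TET activity or 5hmC turnover, perhaps through changes in redox state or metabolites, ahead of dilution by replication. We don't yet know whether stroma lowers 5hmC or prevents a rise in cells cultured alone. Next we would add a time-zero sample and confirm a few pairs by mass spectrometry, using RNase-treated, fluorometrically quantified DNA from sorted suspended and adherent CLL cells. A transwell arm would then tell us whether contact is needed.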